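"Years on a shelf, so no RNA" is the quick verdict on spiders preserved in 95% ethanol, and it is often wrong. Drying probably protects the molecules, and short overlapping stretches suffice to reconstruct thousands of coding sequences.

Microscopists make a similar bet when they use detergent-treated cell vesicles as a blank. After brief treatment, dye labeling and column cleanup, the material can still light up cells almost fully. Whether surviving vesicles or protein clumps are responsible is unknown.

The common pattern is that harsh handling removes less signal than expected.

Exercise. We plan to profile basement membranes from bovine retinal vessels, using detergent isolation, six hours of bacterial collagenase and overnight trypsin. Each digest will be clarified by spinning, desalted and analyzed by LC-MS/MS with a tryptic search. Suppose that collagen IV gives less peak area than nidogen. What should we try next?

Solution. A step known to damage the target offers a ready excuse for a weak result. But abundant targets often leave readable remnants, so the excuse needs testing. Collagenase corresponds to the storage or detergent, and the resistant NC1 domains of collagen IV probably correspond to the surviving material. Blaming the enzyme could hide collagen lost in the clarifying spin. Unlike the microscopists, we want the remnant, so we should recover it.

In whole digests of human retinal vessel membranes, collagenase leaves collagen IV a leading component, at roughly 13–21% of matrix peak area. Cattle probably behave similarly, but need checking. Inspect the NC1 peptide signals and examine any pellet under a microscope. Repeat one sample with 24 hours of collagenase at 37°C before trypsin, keeping everything. If poor dissolution was responsible, collagen IV should become prominent, with α1 about twice α2.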